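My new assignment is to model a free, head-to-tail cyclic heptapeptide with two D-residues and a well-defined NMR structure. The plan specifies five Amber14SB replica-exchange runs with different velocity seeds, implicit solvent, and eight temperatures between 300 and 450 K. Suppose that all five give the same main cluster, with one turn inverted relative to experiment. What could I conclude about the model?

Only the seeds differ among those five. Their scatter would tell me about chance, while anything imposed by the method would shift them all together. I'm reminded of retinal lifetime imaging, where fitting whole cells and fitting small patches both pass quality checks but give different lifetimes, possibly because the patches catch too few late photons.

What my runs share is a set of barriers and limited heat for crossing them. Righting that turn may require a concerted flip of adjacent ψ angles, for which even 455 K can fall short in Amber14SB. I could overcount the inverted form and condemn a serviceable solvent model.

So agreement alone would establish only reproducibility. I'll follow the turn's torsions for transitions in both directions, then raise the ceiling with the model untouched. Fewer inverted frames at 300 K would implicate trapping. I'll also try simulated tempering and Amber96 ψ parameters, one change at a time. I'll write that the model prefers the inverted turn only if it still wins while flipping back and forth.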